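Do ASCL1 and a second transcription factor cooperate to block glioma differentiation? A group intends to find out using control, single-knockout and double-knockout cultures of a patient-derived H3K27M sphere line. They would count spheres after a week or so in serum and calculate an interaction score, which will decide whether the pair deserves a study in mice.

Let C, A, B and D be the counts for the control, the two single knockouts and the double. Independent, multiplicative effects predict D/C = (A/C) × (B/C). This comparison is useful only once the counts reflect resistance to serum.

At any time, spheres counted = spheres not yet lost + spheres regrown. The first term falls toward zero as controls and knockouts attach. In lines that recover, the second rises after two to three weeks of cell death, and it carries the ASCL1 dependence. A first-week score is therefore built from ratios of leftovers.

It follows that cultures must stay in serum through the die-off, with counts at weeks four to five. Keep floating cells at feeds, and include stem-medium cultures to reveal general growth defects. If ASCL1 loss alone gives zero spheres, the double cannot go lower, and this count cannot establish cooperation.

Recovery is not assured in this particular line, so begin with a few control and single-knockout flasks. Switch assays if controls remain sphere-free at about ten weeks. Run the full design, scored on late counts, if controls regrow and both single knockouts leave room for a further drop.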